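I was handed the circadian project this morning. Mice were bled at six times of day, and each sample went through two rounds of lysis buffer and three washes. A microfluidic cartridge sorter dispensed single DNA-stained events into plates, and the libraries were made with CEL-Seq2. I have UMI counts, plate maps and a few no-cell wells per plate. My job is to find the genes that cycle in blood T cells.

Ordinarily I would filter, normalise and fit a daily rhythm, but that assumes each well holds only T-cell RNA. This sorter's DNA gate is as blind to accompanying red cells as any other. Despite the washing, I could have globin in around two-fifths of good wells, and uneven carryover between bleeds could pass for a rhythm.

I therefore need a value for each well, which will be the mean log(normalised UMIs per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. I will note the globin proportion too. If the histograms show distinct levels, with the four genes moving together and the no-cell wells clean, I will suspect passenger cells and set boundaries in the gaps. I cannot read those levels as numbers of red cells, since maturity could also explain them.

The level goes into my rhythm model as a factor, or as a continuous score if there are no gaps. Convincing T cells with enough other UMIs stay. Then I will check levels against mouse, plate and hour, and refit using only globin-free wells.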